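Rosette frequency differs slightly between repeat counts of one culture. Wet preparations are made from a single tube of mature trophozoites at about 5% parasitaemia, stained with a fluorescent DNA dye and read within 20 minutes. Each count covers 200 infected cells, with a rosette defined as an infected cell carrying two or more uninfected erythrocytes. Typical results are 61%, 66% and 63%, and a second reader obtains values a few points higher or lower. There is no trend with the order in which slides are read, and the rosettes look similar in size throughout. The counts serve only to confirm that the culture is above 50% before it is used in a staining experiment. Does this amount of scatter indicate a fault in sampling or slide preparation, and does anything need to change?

No, this is normal counting variation, and nothing needs to change. With 200 cells and a true frequency near 63%, the binomial standard error is about 3.4 percentage points, so roughly 95% of counts should fall between 56% and 70%. Your repeats and the second reader's differences fit comfortably within that.

For the 50% threshold, a simple rule is enough:

- If one count gives about 58% or more, go ahead with the staining.
- If it gives 43% to 57%, count another 400 cells and use the pooled figure.
- If it is lower, or the pooled figure is under 50%, re-enrich the rosettes first.

Your three counts pool to 63%, with a 95% interval of about 59% to 67%, so this culture is ready to use.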